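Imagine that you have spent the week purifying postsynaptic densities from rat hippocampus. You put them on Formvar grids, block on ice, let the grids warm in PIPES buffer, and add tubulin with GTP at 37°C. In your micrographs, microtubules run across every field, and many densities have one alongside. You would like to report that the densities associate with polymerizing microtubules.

What is holding those microtubules down? It could be the Formvar. An ice-cold block can leave it sticky at 37°C, and your warm buffer contained no blocking protein. Your contact count may therefore be inflated. Repeat the experiment, replacing that buffer incubation with 15 minutes at 37°C in 10% goat serum plus protease inhibitors at 1:100. Rinse, and only then add tubulin. We don't know how large the error is, so run grids without densities both ways. You want the twice-blocked film almost free of microtubules before you score a single contact.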